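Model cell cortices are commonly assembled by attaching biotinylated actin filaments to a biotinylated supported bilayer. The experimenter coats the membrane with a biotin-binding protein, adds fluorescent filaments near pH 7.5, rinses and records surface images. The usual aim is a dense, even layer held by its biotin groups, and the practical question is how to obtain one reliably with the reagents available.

Select the loading salt according to the linker's charge. Raising salt may seem a harmless way to prevent nonspecific sticking, but it also changes whether negatively charged actin reaches the binding sites at all.

Avidin is positive and attracts filaments. Load it at 50 mM KCl, and expect very little capture at 1 M. Native streptavidin is negative and needs 0.5–1 M to screen repulsion. Neutravidin accepts either 50 mM or 1 M, and near-neutral recombinant streptavidins may do likewise.

Add 10–100 nM actin to the linker-saturated, rinsed bilayer with a cut tip. Repeat at ten-minute intervals until coverage levels off, then wash with five to ten chamber volumes at the same salt. When filaments float above a sparse surface, correct the salt before supplying more.

Establish specificity separately, using biotin-blocked linker or unbiotinylated filaments. Heavy retention in this control calls for neutravidin. Check retention in the final imaging buffer too.

These guidelines are largely qualitative. For intermediate salt, another pH or charged lipids, test several salt concentrations alongside blocked controls.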